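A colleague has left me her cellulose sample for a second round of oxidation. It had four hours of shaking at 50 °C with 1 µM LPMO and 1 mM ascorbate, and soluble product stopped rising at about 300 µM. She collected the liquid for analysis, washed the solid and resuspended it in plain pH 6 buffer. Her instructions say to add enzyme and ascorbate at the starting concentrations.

Do I need both? If this were still the original suspension, I would try enzyme by itself, since reductant can outlast the LPMO and a further dose can hurt the yield. But this solid has been washed. Whatever ascorbate survived left with the liquid, and plain buffer supplies no reducing power.

Her instructions are right, then. I'll add copper-loaded enzyme to 1 µM and ascorbate to 1 mM, take a starting sample and return the tube to the shaker at 50 °C, following product formation as usual.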